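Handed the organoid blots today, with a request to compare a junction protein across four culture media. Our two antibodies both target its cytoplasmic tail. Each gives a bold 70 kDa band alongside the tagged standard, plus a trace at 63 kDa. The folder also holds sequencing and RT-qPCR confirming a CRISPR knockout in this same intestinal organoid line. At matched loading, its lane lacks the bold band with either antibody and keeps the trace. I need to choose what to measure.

Could the trace be the real protein? I'd worry about that if I were relying on two tail antibodies agreeing with a tagged standard. They might share an off-target, and the tag might slow the standard enough to match it.

But the confirmed knockout has already tested both bands, in these organoids and with these antibodies, and only the 70 kDa band went away. Further identification work would add little. I'll measure that band on unsaturated exposures, normalize to total protein and get on with comparing the media.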